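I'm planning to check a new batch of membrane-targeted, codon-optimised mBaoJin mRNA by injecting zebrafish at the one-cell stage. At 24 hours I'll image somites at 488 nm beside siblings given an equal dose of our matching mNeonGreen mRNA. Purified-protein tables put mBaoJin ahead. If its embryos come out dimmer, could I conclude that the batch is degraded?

Look at where your pass mark comes from. It was established in one setting and will be enforced in another. Such standards assume that whatever helped in the first setting is still there. Bacteria that recover from an oxidant in broth may form no colonies at that dose on agar, probably because only the liquid culture can use the chemical up. Empty plates then say nothing against the cells.

Your table describes finished protein, whereas embryos have to fold, mature and retain it. The pass mark is too high, and you could discard perfectly good RNA.

So dimness would not establish degradation. In this preparation mBaoJin is normally dimmer than mNeonGreen, although the cause is unknown. You choose it for its slower bleaching. Check RNA integrity on a denaturing gel, and measure brightness separately. Co-inject about 40 pg of each green mRNA with 40 pg of equally tagged mScarlet3, and image about 20 embryos per construct at identical settings. Subtract laser-off backgrounds and calculate green/red. Divide mBaoJin's mean ratio by mNeonGreen's, then divide your usual power by that number. Expect to turn the laser up.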